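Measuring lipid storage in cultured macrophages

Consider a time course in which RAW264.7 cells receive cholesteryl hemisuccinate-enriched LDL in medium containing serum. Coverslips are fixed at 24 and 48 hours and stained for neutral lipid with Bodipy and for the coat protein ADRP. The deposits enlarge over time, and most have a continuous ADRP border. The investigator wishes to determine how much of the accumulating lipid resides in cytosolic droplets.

The compartment must be identified before it is measured. Under this treatment, ADRP can border lipid that other evidence assigns to endolysosomes. Whether the protein sits on those organelles or on unresolved neighbors is unknown, but counting its rings can greatly overstate droplet storage.

The bordered deposits are therefore costained for LAMP-2 and examined by intensity profiles in single confocal sections. A lipid core with a LAMP-2 peak on either side is classed as endolysosomal, irrespective of ADRP. Cells given acetylated LDL supply genuine droplets, which must remain negative at the chosen threshold.

For each cell, the droplet fraction equals the volume of ADRP-positive deposits without LAMP-2 rings divided by total Bodipy volume. Double-positive and unresolved deposits are tabulated separately. Large size suggests trapping but does not prove it.

The supporting evidence rests on one cell line at high doses, and laboratories have obtained mixed results. Readers should confirm their assignments, for example with a 96-hour chase without particles, which substantially depletes droplets while trapped lipid persists.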